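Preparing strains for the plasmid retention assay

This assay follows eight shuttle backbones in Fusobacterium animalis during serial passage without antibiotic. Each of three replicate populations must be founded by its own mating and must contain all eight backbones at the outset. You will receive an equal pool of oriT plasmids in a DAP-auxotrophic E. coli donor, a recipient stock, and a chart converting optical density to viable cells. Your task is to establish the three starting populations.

Most newcomers would divide one small culture three ways and heat-shock it. Transfer is too rare for that, and 15 minutes at 42°C brings no dependable benefit.

1. Provide 0.4 to 4 billion recipients per population, plus a reserve for unequal transfer. Covering k plasmids with 95% probability takes k × ln(20k) founders, about 41 here, and untreated efficiency is only 10^-8 to 10^-7.
2. Wash both partners in antibiotic-free medium, so that residual drug cannot harm the recipient.
3. Incubate the recipient alone in 12% (vol/vol) ethanol for 15 minutes. This is the key addition, potentially multiplying efficiency by about four.
4. Wash before mixing, to spare the donor.
5. Pellet together and mate anaerobically at 37°C for 18 to 20 hours on Columbia agar with hemin, menadione and 300 µM DAP, which sustains the donor.
6. Select anaerobically without DAP to exclude donors, then genotype to confirm coverage.

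Validate each new strain beforehand, because the evidence is confined to one. Compare replicated ethanol, heat and untreated matings for survival and total yield, as frequency alone can hide killing.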